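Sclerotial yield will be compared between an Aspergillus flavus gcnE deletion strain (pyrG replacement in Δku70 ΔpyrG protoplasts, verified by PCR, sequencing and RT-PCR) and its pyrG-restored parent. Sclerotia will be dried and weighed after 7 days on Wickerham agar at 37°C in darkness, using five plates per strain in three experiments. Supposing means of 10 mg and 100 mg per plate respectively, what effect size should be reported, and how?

Let's imagine we report a tenfold drop and it later proves misleading, although PCR, sequencing and RT-PCR were all correct. Those checks establish that gcnE is gone, but they can't see a mutation acquired elsewhere during protoplasting. How likely is that to be our explanation? The Δku70 background strongly suppresses ectopic integration, and a stray mutation would have to remove most sclerotial production by itself. That can happen, but it is much less likely than a large developmental effect from losing a major histone acetyltransferase. An independent deletant or a complemented strain would firm up the attribution, without changing the measured difference between these strains.

We can also work back to the marker. Comparing against a pyrimidine auxotroph would be misleading, but our parent has pyrG restored. Expression can vary with insertion site, though it would have to leave the mutant substantially starved to explain this gap, and we have no particular reason to expect that.

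Finally, we should ask what milligrams per plate measure. A mutant that grows or develops more slowly may yield less by day seven. That is still a real reduction in yield, so we simply record colony size and avoid claiming a defect specific to sclerotia. Both masses are comfortably measurable on an analytical balance.

So we report a 90% reduction in dry sclerotial yield: a mutant-to-parent ratio of 0.10, or an absolute difference of 90 mg per plate. We average the five plates per strain within each experiment, calculate three log ratios, and take their mean plus or minus 4.30 standard errors. Back-transforming gives the geometric mean ratio and its 95% confidence interval, which the two overall means alone can't supply. We show the three paired results and write that the deletion strain yielded 90% less sclerotial dry mass than its pyrG-restored parent (10 versus 100 mg per plate) after seven days on Wickerham agar at 37 °C in darkness.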